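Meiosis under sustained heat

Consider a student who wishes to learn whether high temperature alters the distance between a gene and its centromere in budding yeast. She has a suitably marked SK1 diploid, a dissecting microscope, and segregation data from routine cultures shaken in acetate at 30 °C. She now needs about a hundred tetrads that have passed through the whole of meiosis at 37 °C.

Sporulate the cells on acetate agar, and repeat the control in the same way. The upper temperature limit depends on the culture method: at 37 °C most SK1 cells form asci on plates, whereas very few do in liquid. A failed flask therefore does not justify a cooler or briefer treatment.

Resuspend the pellet from a 5 mL YPD overnight in 450 µL sterile water. Spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, and incubate for ten days. Other backgrounds need a pilot, as many fail even on plates.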